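A result can look settled simply because every check began from the same analytical choice. Models of short eye-movement recordings, for example, depend on random starting values. Shuffling labels tests significance with the fits left unchanged, so a convincing difference between viewing conditions may vanish when the models are fitted afresh.

Likewise, replicate searches for genetic populations in the program BAPS can all overlook small groups in a large sample. They share a cluster limit that governs how finely the search starts, and raising it can expose what they unanimously missed.

Facility users may face this with drug scans.

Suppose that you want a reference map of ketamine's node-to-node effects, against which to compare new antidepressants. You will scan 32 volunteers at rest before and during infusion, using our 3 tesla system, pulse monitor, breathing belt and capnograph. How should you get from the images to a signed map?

Denoising will be your starting value or cluster limit, and group statistics won't test it. Using our recordings or tissue signals alone, expect mostly increases, probably reflecting residual artefact. After removing noise by independent component analysis (ICA), expect mostly decreases. A new compound could thus be judged against a reference whose sign depends on processing.

Here there is no best score to settle the choice. We recommend regressing out ICA noise, recordings and 24 motion terms together, with data and regressors both high-passed at 0.01 Hz. Build maps without ICA too. Check the effect of regressor count by adding phase-randomised ICA and physiological regressors to the tissue model. Mark as robust only those connections on which the pipelines concur.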